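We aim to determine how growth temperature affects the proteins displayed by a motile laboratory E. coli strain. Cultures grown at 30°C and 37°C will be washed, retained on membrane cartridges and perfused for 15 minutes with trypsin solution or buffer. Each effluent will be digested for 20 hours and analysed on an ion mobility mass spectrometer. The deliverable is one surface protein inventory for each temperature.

Detection solely in trypsin effluent will not qualify a protein for either inventory. Buffer subtraction presumes an equal secreted background, whereas the enzyme may change what cells release or what crosses the membrane. Free FlgM could thus be absent from completely digested buffer effluent.

We will first categorise proteins from prior knowledge as surface-anchored, secreted or cytoplasmic. Secreted proteins unique to trypsin will be listed separately under protease-dependent recovery, alongside ribosomal lysis markers. Because this expectation is untested in cartridges, we will add intact protein upstream of a control membrane to measure losses.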